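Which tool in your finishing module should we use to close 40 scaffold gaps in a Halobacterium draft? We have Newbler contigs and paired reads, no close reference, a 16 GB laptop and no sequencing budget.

Use a gap filler that assembles paired reads locally at each gap. I can't tell which tools your module includes, but standalone GapFiller is a good choice for Illumina pairs and should run comfortably in 16 GB.

- Start with Newbler's scaffolds, since the gaps must be present as runs of Ns. If you only have contigs, scaffold them with SSPACE first.
- Map your trimmed reads to measure insert size and orientation, then run about ten iterations with the default overlap settings.
- Try SOAPdenovo's GapCloser on what remains, or reassemble with SPAdes and look for contigs spanning both flanks.
- Remap the reads and accept fills with even coverage, correctly spaced pairs and no stacks of clipped reads.

If your pairs are 454 reads, first rerun Newbler with its -scaffold option, which can place repeat contigs into gaps, then inspect the remainder in Consed.

Expect some gaps to survive. Halobacterium carries many insertion sequences, and its large plasmids can share long repeats that your inserts may not span. Newbler's 454ContigGraph.txt gives contig depths and connections, so it often reveals which repeat belongs in a gap. Align that contig to both flanks before joining, since Newbler contigs can overlap. Its tip may carry flanking DNA from just one copy, so accept a high-identity overlap despite a mismatching tip, trim the tip in favour of the unique flank, and count the overlap once. Confirm or complete these fills using reads whose mates anchor in unique flanking sequence, and leave ambiguous ones as Ns, since a false join is worse than a gap.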